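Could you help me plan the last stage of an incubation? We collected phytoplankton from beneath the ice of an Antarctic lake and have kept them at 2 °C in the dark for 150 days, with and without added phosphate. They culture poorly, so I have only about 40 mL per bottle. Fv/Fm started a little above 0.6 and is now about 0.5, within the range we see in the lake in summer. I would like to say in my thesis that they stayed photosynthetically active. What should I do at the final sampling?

Spend your first aliquots on rapid light curves, because your claim depends on them. Algae incubated this long can match a summer Fv/Fm while transporting no detectable electrons through photosystem II. The ratio tells you the potential of the machinery that still fluoresces, but never makes it work under sustained illumination.

1. Prepare a filtered blank and some actively growing algae. You will need both to distinguish an unresponsive sample from an instrument problem.
2. Keep the dark adaptation identical across bottles and no shorter than five minutes. Record Fv/Fm = (Fm − Fo)/Fm.
3. Leave the aliquot in the cuvette and raise the light through nine levels lasting 20 seconds apiece, over a range that saturates fresh lake material.
4. Convert the readings at each irradiance E to Y = (Fm′ − F)/Fm′, where F is fluorescence in the light and Fm′ is its value during a saturating pulse. Relative electron transport is rETR = 0.5 × Y × E, taking light to be shared equally by the two photosystems.
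5. If transport is measurable, fit rETR = E/(aE² + bE + c) and obtain rETRmax = 1/(b + 2√(ac)). Compare it with day zero if you have that curve. If nothing responds and your instrument checks pass, report transport as undetectable and skip the fit.
6. Score a subsample for pigmented, unpigmented and collapsed cells, and look for chytrids. Good pigmentation cannot overrule a flat curve.
7. Move the remainder into favourable conditions and repeat the curves over a week or longer, since inactive cells may still be alive.

Reserve "active", and any phosphate comparison of photophysiology, for samplings where you measured transport. For the earlier dates, write that variable fluorescence stayed detectable but does not by itself demonstrate photosynthesis. There is too little evidence to predict how quickly your community might lose transport, so next season run curves from the outset, weekly to begin with.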